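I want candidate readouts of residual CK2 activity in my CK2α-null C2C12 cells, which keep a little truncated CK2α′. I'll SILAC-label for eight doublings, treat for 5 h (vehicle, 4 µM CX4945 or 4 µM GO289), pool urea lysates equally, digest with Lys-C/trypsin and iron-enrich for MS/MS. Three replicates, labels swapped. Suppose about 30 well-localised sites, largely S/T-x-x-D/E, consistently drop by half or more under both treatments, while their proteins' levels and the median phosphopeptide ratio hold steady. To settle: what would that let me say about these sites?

Steady protein levels mean these drops reflect reduced phosphorylation, and the steady median argues against a mixing error or a general collapse in phosphorylation. Consistency across label swaps rules out a labelling bias.

With so little CK2 left, could the drugs be acting through other kinases? CX4945 does inhibit others, including DYRK and CLK family members, at this sort of dose. However, GO289 is chemically unrelated and more selective, so an off-target explanation needs a kinase that both compounds inhibit and that also prefers an acidic residue at +3. That preference is the hallmark of CK2, whereas the likely off-targets favour basic or proline-containing motifs. Removing CK2α does not change those preferences. Agreement between the two drugs, together with the motif, makes off-target inhibition an unlikely explanation for the set.

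An individual site could still respond indirectly over five hours, particularly one lacking the motif, but that is acceptable in a candidate list. A drop by half or more also shows that these sites turn over quickly enough to be useful reporters.

I could therefore say that these roughly 30 sites are strong candidate readouts of residual CK2 activity, most probably direct substrates maintained by the truncated CK2α′. I would prioritise the motif-bearing sites with the largest and most reproducible drops under both inhibitors.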